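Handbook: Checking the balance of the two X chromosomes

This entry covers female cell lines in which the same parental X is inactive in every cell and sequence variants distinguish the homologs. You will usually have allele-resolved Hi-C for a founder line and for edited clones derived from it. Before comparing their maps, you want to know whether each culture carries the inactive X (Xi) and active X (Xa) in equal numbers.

1. Keep only pairs joining different chromosomes (trans), excluding Xi–Xa pairs. This choice matters most, because within-chromosome (cis) pairs overcount the Xi. Structural edits can enlarge the excess, so dividing a clone by its founder may leave a false gain.
2. Require deduplicated pairs with mapping quality of at least 30 at both ends, to limit counting errors.
3. Assign each end by its own variants, since a mate on another chromosome cannot reveal its allele.
4. Inspect each autosome's parental ratio and drop clear outliers, because even founders can be aneuploid.
5. Divide the Xi/Xa count ratio by the corresponding ratio of summed autosomal counts. This corrects mapping bias within the library.
6. Compare the result with similarly normalized autosomes, which show the noise. Expect about 1 for balance, 2 for an extra Xi, 0.5 for an extra Xa and 0 for Xi loss.
7. Confirm with genomic DNA where possible, because support comes from limited DNase Hi-C data and sensitivity to rare abnormal cells is untested.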